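A listener who calls a steeply falling tone "rising" might be written off as unable to hear its direction. Yet people answer partly by how high a sound is overall, and steep falls can start very high. A fairer test uses rises and falls spanning identical pitches.

Evolving populations are similarly misjudged when repeatability is scored as the fraction of mutated genes that replicates share. Fleeting mutations unique to one population swell the denominator, so a treatment with many seems less repeatable even if its lasting changes are equally alike.

Both readouts respond to something nobody meant to measure.

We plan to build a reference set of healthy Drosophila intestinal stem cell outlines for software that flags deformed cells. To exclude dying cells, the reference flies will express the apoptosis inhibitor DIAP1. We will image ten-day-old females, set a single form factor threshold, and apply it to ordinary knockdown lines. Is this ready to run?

Cell area can enter this score as pitch height and fleeting mutations enter theirs. DIAP1 itself can enlarge these cells, for reasons unknown, and large cells are more convoluted in any genotype. The reference would make irregular outlines seem normal, letting small deformed cells pass. Unlike tones, cells cannot be made to order, so match them during analysis.

1. Image age-matched controls beside the DIAP1-only flies, and compare area distributions.
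2. Plot form factor, 4π × area/perimeter², against area for each genotype.
3. Where sizes differ and shape follows size, replace the single threshold with comparisons at similar areas, treating guts as replicates.
4. If a hit is later combined with DIAP1, judge its enlargement and size-matched shape against DIAP1 alone.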